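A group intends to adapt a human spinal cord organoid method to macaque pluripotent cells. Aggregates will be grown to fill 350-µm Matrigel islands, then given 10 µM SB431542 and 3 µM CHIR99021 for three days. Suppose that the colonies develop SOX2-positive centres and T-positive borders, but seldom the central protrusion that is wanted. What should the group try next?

Most people would ask whether the drugs act on macaque cells, but the expected radial pattern indicates that the cells respond. The subtler danger lies in treating that early success as approval of the whole setup. Where an outcome has several requirements, evidence for one can remain perfect while another goes unmet. Certain Pseudomonas mutants clear milk agar normally, for example, yet grow poorly alone on milk protein because they lack a second digestive enzyme.

Here the stain resembles the cleared agar. It confirms that fates have separated, whereas protrusion probably also requires suitable mechanical forces. Trusting it, the group might leave the starting culture unchanged and conclude that macaque cells cannot protrude.

In human cells, islands that are full at induction mostly form domes, usually with normal SOX2 and T patterns. Those at least about half covered, with some matrix still bare, generally protrude. This is only a lead for another species, so the next experiment should test it. Keep the doses and diameter fixed, and induce at approximately 50%, 70%, 90% and full coverage, changing the medium daily. On day three, use confocal side views to distinguish local protrusions from colony-wide domes, independently of staining. If density is the obstacle, protrusions should be more frequent in the subconfluent groups.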